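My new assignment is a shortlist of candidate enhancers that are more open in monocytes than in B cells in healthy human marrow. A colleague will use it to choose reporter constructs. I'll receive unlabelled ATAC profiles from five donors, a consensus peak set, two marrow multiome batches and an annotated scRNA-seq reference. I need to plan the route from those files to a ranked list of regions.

I should label the cells from gene activity, through a multiome bridge, before testing a single enhancer. It's tempting to use peaks throughout when the final answer is a list of peaks. But in healthy human marrow they misassign broad types more often, under both Seurat and PLS regression. Wrong cells in my monocyte and B cell groups could blur the very differences I'm ranking.

I'll count fragments across each gene body plus 2 kb upstream, a conventional window, in the bridge and all five donors. Everything gets the same gene definitions and normalization. In Seurat, I'll build the bridge's ATAC reduction on those scores, project the donor cells into it, and transfer the reference labels, with the bridge's RNA providing the link.

Since constructs take time to make, I'll also verify the input choice. I can annotate both multiome batches from their RNA, matching the reference's names, then hide one batch's RNA and predict its labels using the other as bridge. I'll do that with gene activity and with our peak pipeline, on identical cells with the same reference, and repeat in reverse. I want every type's error rate and their mean, paying most attention to monocytes and B cells. Peaks earn the labelling job only if they consistently do as well or better there.

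Once the labels are fixed, I need the peak matrix back. Pooling by gene throws away the identity of individual elements. I'll sum peak counts within each donor and cell type, test monocytes against B cells with donor in the model, and rank the well-supported distal peaks by effect size. I'll stay with broad groups, as the labelling advantage isn't established for fine subsets or states defined by enhancers.

My plan is to decide which cells are which with gene activity, then choose the reporter candidates from peaks.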